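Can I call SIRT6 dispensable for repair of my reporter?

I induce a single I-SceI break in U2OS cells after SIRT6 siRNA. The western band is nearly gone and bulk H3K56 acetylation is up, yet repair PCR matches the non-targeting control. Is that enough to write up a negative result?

Not yet. One break may need so little SIRT6 that the leftover pool supplies it, perhaps late. Run ChIP beside the cut for SIRT6 and H3K56ac, normalizing the mark to H3, before induction and throughout repair. Subtract IgG from each percent input, then divide knockdown occupancy by control occupancy wherever the control clearly exceeds background. You need SIRT6 near background and acetylation elevated throughout. If it still arrives, write "repair was unchanged at the depletion achieved, and the requirement remains unresolved," then repeat these checks with a knockout or degron.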